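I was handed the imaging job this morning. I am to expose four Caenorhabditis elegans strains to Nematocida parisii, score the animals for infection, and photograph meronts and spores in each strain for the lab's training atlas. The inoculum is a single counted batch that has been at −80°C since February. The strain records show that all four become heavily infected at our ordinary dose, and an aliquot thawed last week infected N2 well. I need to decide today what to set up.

Do I need a new spore preparation for this? I would if I were asking whether an unfamiliar species could be infected at all. Time in the freezer may strip a batch of its ability to infect a barely susceptible host while leaving it effective on N2. That rests on little evidence, but it would be enough to make me plate spores on the day of purification before calling any species uninfected.

My four strains, though, are all known to be highly permissive. There is no marginal host here, and no claim will rest on an absence of infection. These are routine infections, and last week's N2 result is a relevant check because it comes from the same kind of host.

I will use the February aliquots. I will synchronize larvae, thaw a tube, give each strain the ordinary dose and keep a spore-free plate for comparison. After about 72 hours at 23°C, I will score the animals and take the pictures, noting the batch and its age beside the counts as usual.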